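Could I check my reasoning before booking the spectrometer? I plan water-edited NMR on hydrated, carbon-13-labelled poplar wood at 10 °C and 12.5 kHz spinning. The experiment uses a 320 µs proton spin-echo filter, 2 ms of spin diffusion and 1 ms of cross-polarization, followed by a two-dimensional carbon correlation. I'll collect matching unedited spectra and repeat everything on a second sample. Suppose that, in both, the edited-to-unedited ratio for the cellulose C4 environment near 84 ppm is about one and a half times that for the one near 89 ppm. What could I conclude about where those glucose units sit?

I'd first trace where the signal comes from. The 320 µs echo spans four rotor periods and should remove nearly all rigid cellulose proton magnetization while retaining that of water. Carbons near water then recover signal first. Dividing by the unedited spectrum largely cancels differences in abundance and cross-polarization efficiency.

Could spin diffusion blur the picture? Over 2 ms, plus some further spread during cross-polarization, magnetization can travel roughly a nanometre or more, which is comparable to a fibril's radius. I'd therefore expect signal from the core too. But that spreading pushes the two ratios together, so it would understate the contrast you see.

I also wonder about mobile matrix polymers surviving the filter or overlapping the 84 ppm peak. They would have to supply about a third of its edited intensity to explain the whole difference. That seems unlikely in poplar wood, where pectin is scarce and cellulose-bound xylan is fairly rigid. The second dimension also helps separate xylan C4, near 82 ppm, from cellulose. A quick spectrum with near-zero mixing time would confirm that little leaks through.

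I'd conclude that the 84 ppm glucose units are, on average, closer to water, consistent with fibril surfaces, while the 89 ppm units are more buried, consistent with the core. The factor of 1.5 is a relative accessibility at these timings. It does not give a distance or a surface-to-core count, or show that every 84 ppm unit touches water. I'd book the time.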